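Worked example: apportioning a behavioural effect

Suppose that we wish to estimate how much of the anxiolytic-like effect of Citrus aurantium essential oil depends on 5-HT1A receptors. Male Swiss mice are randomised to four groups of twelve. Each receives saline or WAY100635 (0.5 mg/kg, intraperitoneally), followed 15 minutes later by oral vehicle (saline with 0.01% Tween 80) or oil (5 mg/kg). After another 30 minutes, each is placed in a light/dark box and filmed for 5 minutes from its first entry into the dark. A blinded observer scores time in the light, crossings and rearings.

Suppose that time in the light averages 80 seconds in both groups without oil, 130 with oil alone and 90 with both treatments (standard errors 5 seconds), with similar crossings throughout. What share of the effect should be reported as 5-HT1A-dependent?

Let's start with what the box records, which is where a mouse spends its time. That responds to aversion to light, but also to sedation and general activity. Crossings are similar throughout, so we have little reason to think that a motor effect produced a 50-second shift.

Now we ask whether WAY100635 could hide the oil's effect without interrupting its mechanism. If the antagonist simply made mice more anxious, it would need to subtract about 40 seconds, and we should see that when it is given alone. Instead, both groups without oil average 80 seconds. A floor is unlikely to conceal the drop, because mice can spend far less than 80 of 300 seconds in the light.

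Could it cancel any anxiolytic while doing nothing alone? We would need a general action that appears only when anxiety is reduced. WAY100635 is a fairly selective, silent 5-HT1A antagonist at a conventional dose, and nothing here suggests such an action. A diazepam comparison would test this, but the calculation does not need to wait for it. If the oil's effect were independent of these receptors, we would expect about 130 seconds with both treatments, and we see 90.

So we compare the oil's effect under each pretreatment. It adds 130 minus 80, or 50 seconds, after saline, and 90 minus 80, or 10 seconds, after antagonist. The blocked portion is 40 seconds, with a standard error of 10 from the four independent means.

We should report that about 80% of the effect is 5-HT1A-dependent, as defined by blockade at this dose, with a rough 95% interval of 50% to 110%. The remaining 10 seconds is indistinguishable from zero, so complete dependence is compatible with the data. This shows that the effect needs these receptors, without showing that an oil constituent binds them directly.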